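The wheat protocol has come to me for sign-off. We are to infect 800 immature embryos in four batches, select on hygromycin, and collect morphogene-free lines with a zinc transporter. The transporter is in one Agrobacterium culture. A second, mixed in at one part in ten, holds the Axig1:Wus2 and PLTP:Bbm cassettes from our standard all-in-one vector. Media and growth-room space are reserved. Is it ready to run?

Everything looks familiar, but one component has quietly changed jobs. It used to act on the cell that contained it, and now it must act on cells that don't. A supply shared out through tissue is thinner than at its origin, so past success tells me little about whether there will be enough.

The component is Axig1:Wus2. In our all-in-one vector, each transformed cell makes its own WUS. Here, the transporter-only cells have to get it from the occasional neighbour, working from a weak promoter. In sorghum, that arrangement can produce no trait-bearing plants, probably owing to the promoter, though this isn't proven. I can only suspect the same in wheat. If it holds, we'd use up 800 embryos and then start doubting the transporter.

I won't sign yet. For delivery in a separate culture, I want Wus2 under a strong promoter, so I'll request a vector with PLTP driving both morphogenes. Our PLTP:Bbm is unlikely to make up the difference. I'll turn the first batch into a pilot, splitting it between the old and new vectors with identical 9:1 mixtures and selection, plus single-culture controls. If weak expression is limiting, the new vector should give clearly more independent, morphogene-free transporter events. I'll judge by PCR-confirmed plants, and release the other three batches only with a vector that produces them.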